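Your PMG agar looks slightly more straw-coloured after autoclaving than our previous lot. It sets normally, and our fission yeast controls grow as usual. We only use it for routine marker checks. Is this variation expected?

Yes, a slight difference in straw colour is normal. With the agar setting properly and your controls growing as usual, it is fine to keep using it for routine marker checks.

Agar varies a little in colour between lots, and glucose browns slightly when autoclaved with glutamate and phosphate. A longer cycle, a larger load or more time held molten can all deepen the shade without affecting this kind of test.

There is no need for extra testing. If your usual controls include an auxotroph that fails to grow without its supplement and a prototroph that grows well, you have already shown that the selection works.

If you would prefer paler plates, keep sterilisation to the time on the label, typically 15 minutes at 121°C, take the bottles out promptly and pour once they have cooled to about 55°C. Where your formulation has the glucose supplied separately, adding it from a sterile stock after autoclaving prevents most of the browning.

It would only be worth getting in touch if a batch turned distinctly brown, set poorly or changed how your controls grow. In that case, the lot number, autoclave settings and a photograph would help identify the cause.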